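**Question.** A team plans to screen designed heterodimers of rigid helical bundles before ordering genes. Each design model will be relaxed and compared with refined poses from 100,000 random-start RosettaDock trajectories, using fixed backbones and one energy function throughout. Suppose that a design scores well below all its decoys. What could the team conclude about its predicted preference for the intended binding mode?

**Model answer.** The intended state is given, but competing states must be located. Since short searches remain close to where they begin, deep alternatives can go unsampled, which tilts any such comparison towards the given state.

The design model, like a relaxed native in a scoring test, starts within its funnel. The team could conclude only that it beats the decoys found. The function might prefer an unvisited arrangement, so specificity would tend to be overstated and genes could be wasted.

Polishing top clusters or comparing halves of the run cannot exclude that arrangement. The team should generate competitors by low-resolution replica exchange, with three temperatures ranging from mostly bound to mostly unbound and four independent runs. They should discard the hottest level and interchain scores above +10, then refine the remainder just like the design. The predicted preference stands, provisionally, only if the runs converge and the intended basin remains clearly lowest.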